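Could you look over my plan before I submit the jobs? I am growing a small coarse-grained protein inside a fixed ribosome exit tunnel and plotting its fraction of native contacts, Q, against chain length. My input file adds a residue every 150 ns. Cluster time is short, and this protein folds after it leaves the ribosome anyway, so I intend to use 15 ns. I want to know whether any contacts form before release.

That shortcut could inflate Q. Wherever folding happens, the chain must diffuse down the tunnel to make room, and residues that arrive too soon appear to bunch up and form extra contacts.

Run 30 to 50 independent trajectories each at 15, 150 and 1,500 ns. Plot mean Q against length with error bars, and adopt the shortest interval that agrees with one ten times longer, going slower if neither pair agrees. The bunching explanation rests on limited evidence, so also check whether faster runs hold more residues in the tunnel at equal length.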